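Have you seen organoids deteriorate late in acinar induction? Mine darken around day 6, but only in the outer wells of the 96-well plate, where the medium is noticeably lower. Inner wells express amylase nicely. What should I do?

That pattern points strongly to evaporation. The outer wells lose water, concentrating salts and additives until the organoids suffer. Your inner wells show that the induction itself works.

Use only the inner 60 wells and fill the perimeter with 200 µL of sterile PBS. Give cultures 150 to 200 µL of medium, replaced fully every two days. Keep the incubator pan filled and the plate away from the door. If you need all 96 wells, use a moated plate or a gas-permeable seal designed to limit evaporation.

Exclude the darkened wells from this run, and check that no treatment sat only along the edge. If darkening persists once volumes hold steady, try a live/dead stain, since zymogen granules can also make healthy acinar organoids look darker.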